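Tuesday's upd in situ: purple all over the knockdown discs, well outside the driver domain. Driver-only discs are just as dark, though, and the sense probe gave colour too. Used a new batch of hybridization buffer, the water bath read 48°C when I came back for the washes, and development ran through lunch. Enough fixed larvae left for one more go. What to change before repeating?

My best bet is low stringency, made worse by overdevelopment. Colour with the sense probe means background, so this run says nothing about the knockdown. In order of suspicion:

- The bath was too cool at 48°C. I'll hybridize and wash at 60°C, checked with a separate thermometer, using prewarmed solutions and at least four 20 minute washes.
- Development ran too long. I'll check every 5 to 10 minutes and stop all samples together when the driver-only pattern is clear.
- The new buffer could be wrong. I'll borrow a proven batch or remake it with 50% deionized formamide, 5x SSC, heparin, blocking nucleic acid and 0.1% Tween, at about pH 5.

Before committing the remaining larvae, I'll test a few driver-only ones, or freshly fixed wild type, with antisense, sense and no probe. Colour without probe would point to the antibody or endogenous phosphatase, so I'd preabsorb the anti-DIG, use it at 1:2000 and add levamisole. Colour with sense but none without probe would mean diluting the probes three- to fivefold, then remaking them if that fails.

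A good result is discrete upd patches in the hinge, with a nearly blank pouch and sense control. I'll set up the cross again today as insurance, and fall back on HCR if the pilot stays dirty.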